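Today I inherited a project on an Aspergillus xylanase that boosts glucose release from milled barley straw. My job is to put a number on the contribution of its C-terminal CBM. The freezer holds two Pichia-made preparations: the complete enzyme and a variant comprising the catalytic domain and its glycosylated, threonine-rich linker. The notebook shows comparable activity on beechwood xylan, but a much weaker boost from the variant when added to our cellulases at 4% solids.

This weak boost comes from a protein that both lacks a CBM and trails an exposed glycosylated linker. Such a remnant can hinder straw hydrolysis while leaving xylan activity intact, so I could overvalue the CBM by several times. The effect is not consistent across labs, which means I have to look for it here.

I will therefore make a linker-free core in Pichia too. To protect its stability, I will keep a few residues beyond the last modeled helix, stopping short of the threonine-rich region. I will melt all three proteins and choose an assay temperature comfortably below the lowest transition.

With cellulases held constant, I will span at least a hundredfold in molar dose, sample the low end densely, and interpolate the doses giving equal glucose at 24 hours. I want several targets, each with error bars.

Core dose divided by complete-enzyme dose is the net benefit of CBM and linker together. Variant dose divided by core dose measures the remnant's effect. If that is clearly above one, I will show both and emphasize the net benefit.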